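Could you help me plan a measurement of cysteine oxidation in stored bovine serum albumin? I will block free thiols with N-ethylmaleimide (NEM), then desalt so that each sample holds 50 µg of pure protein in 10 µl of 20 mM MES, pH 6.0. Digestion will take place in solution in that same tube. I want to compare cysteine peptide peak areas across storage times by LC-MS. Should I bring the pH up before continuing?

Yes, raise it as you normally would. The adjustment is wasted effort when a lysate in MES, SDS and Triton X-100 is headed for ethanol-driven capture on magnetic beads, known as SP3. Protein binds well there at pH 6.0, and the acidic buffer is washed away before any enzyme arrives. Your enzymes will go into the tube that still contains the MES, and trypsin needs mildly alkaline conditions.

1. Add 30 µl of freshly made 8 M urea in 100 mM HEPES, pH 7.7. This helps unfold the albumin and outweighs the small amount of MES.
2. Add dithiothreitol to 5 mM and incubate at 37 °C for 30 minutes to open the disulfides.
3. Cool to room temperature, add iodoacetamide to 15 mM and leave for 30 minutes in the dark. The newly released thiols now carry a different label from those blocked with NEM. Quench with another 5 mM dithiothreitol.
4. Dilute to 320 µl with 50 mM HEPES, pH 7.7, which brings the urea below 1 M. Spot a little on narrow-range pH paper and adjust to between 7.5 and 8 if necessary.
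5. Add 0.5 µg each of trypsin and Lys-C, giving 1:100 enzyme to protein for each. The pair leaves fewer missed cleavages than trypsin alone. Incubate overnight at 37 °C.
6. Acidify to below pH 3 with trifluoroacetic acid, desalt on C18, dry, and redissolve in 0.1% formic acid for injection.
7. Search with NEM, hydrolyzed NEM and carbamidomethyl as variable cysteine modifications. NEM marks thiols that were free, while carbamidomethyl marks those released by reduction, including the native disulfides.
8. Normalize each peak area to albumin peptides lacking cysteine and methionine, and compare each labeled form with itself across your storage times.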